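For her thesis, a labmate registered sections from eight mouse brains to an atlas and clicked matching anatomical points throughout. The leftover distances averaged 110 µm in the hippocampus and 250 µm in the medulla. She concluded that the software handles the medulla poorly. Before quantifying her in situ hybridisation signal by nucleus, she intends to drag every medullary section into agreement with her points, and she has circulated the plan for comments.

The correction could make the expression map worse. Her distances mix the software's error with her own, and indistinct landmarks could produce this regional difference even if alignment were equally good everywhere. Dragging the sections would then build her mistakes into the data. Reproducible clicks would be no reassurance, since she may favour the same wrong section each time.

She should first generate mock sections from the atlas, matching her cutting angle and spacing, with altered contrast and recorded shifts, rotations and warps. She should register them as usual and, blind to the answers, annotate the unregistered versions.

Write G for the known mapping and T for the fitted one, with a the atlas point, s its true section position and h her click. For each region, she should report her own error |G(h) − a|, the software's error |T(s) − G(s)| and the combined error |T(h) − a|.

If she misses medullary points by something like 250 µm, they are unsuitable for correcting the fit. If she is much more accurate, the real overlays need inspection. Good software performance on mock sections cannot settle this alone, since they are easier than tissue.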